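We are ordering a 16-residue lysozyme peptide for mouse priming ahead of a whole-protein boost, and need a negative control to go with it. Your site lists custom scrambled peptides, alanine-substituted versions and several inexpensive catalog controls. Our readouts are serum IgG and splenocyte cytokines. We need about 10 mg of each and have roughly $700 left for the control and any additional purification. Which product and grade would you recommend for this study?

I'd recommend a custom scrambled version of your 16-mer at 95% purity or higher, with HPLC and mass spectrometry reports. It keeps the composition and charge while disrupting the epitope, so it tests whether priming depends on the sequence. Ten milligrams will usually fit within $700, though you'll need a quote that includes the extras below.

For both the test and control peptides, I'd specify the following:

- Match the purity, terminal groups and salt form so that sequence is the only difference.
- Request endotoxin testing, ideally to below 0.1 EU/mg, although below 1 EU/mg is generally workable. Endotoxin can act as an adjuvant and raise cytokine background.
- Choose acetate exchange if the budget allows, since residual TFA can affect cultured cells. This and endotoxin testing are better value than 98% purity.
- Ask for 1 mg lyophilized aliquots and net peptide content so that you can match doses.

Before ordering, screen a few scrambles with the free IEDB tools against your strain's MHC molecules. Pick one with poor predicted binding, no retained stretches of lysozyme sequence and no new hydrophobic run. Ask for it to be purified separately, because T cells can detect trace carryover of the test peptide.

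An alanine-substituted version is better if the key contact residues are already mapped and you want to show that they matter. Otherwise, it may retain activity. A catalog peptide is the best fallback if the scramble is insoluble or over budget, provided it meets the same specifications. One that is immunogenic in your strain, such as OVA 323-339 in BALB/c or C57BL/6, is also the better control for whether unrelated T cell priming would have the same effect.

Whichever you buy, also prime one group with adjuvant alone. Even a control that passes sequence screening may lower the IgG response to the boost, making ineffective priming look beneficial. Claim enhancement only if your lysozyme peptide beats both the control peptide and adjuvant alone.

Give both control groups the same adjuvant and protein boost, and restimulate every spleen separately with each peptide, whole lysozyme and medium alone. That will reveal any cross-reactivity with your control. Also compare the two control groups' lysozyme IgG and cytokines, and test the final sera against the control peptide, since antibodies to it may appear late.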